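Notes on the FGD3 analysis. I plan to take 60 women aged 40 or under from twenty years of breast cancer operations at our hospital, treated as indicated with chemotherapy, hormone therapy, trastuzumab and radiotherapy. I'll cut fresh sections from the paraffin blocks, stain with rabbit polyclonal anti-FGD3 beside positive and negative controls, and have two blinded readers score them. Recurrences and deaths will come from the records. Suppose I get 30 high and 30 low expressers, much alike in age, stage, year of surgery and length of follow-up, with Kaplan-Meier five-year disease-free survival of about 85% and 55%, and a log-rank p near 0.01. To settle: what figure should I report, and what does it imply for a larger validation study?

Immunohistochemical scoring was developed on consistently fixed tissue and assumes that staining reflects protein content more than storage history. Twenty-year-old blocks could lose antigenicity, making older cases look low, and run controls would not reveal this. However, antigens generally survive much better in blocks than on stored slides, and these sections are freshly cut. Substantial decay would also concentrate low expressers in the early years, whereas the groups have similar surgery dates.

Survival comparisons likewise assume comparable background care, and treatment improved over this period, notably with trastuzumab. To create a 30-point gap, high expressers would need to be heavily concentrated in the better-treated era. The balance in surgery year and follow-up makes that implausible. Pooling eras may add variability, but is unlikely to explain the association.

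The method also needs enough events to estimate an effect precisely. These figures imply only about 18 by five years. That can reveal a large difference, but leaves its size uncertain, and small studies that reach significance tend to overestimate. This affects planning more than the direction of the finding.

Report five-year disease-free survival of 85% versus 55%, favouring high expression, with the log-rank p and a Cox hazard ratio with its confidence interval. Rough estimates are a 30-point difference (95% interval about 8 to 52) and, assuming proportional hazards, a hazard ratio of 3.7 for low versus high expression (about 1.3 to 11). This supports a prognostic association worth validating, although independence from grade and receptor subtype remains to be shown. The validation study should fix the scoring cutoff beforehand, adjust for those factors and plan for a smaller effect. Detecting a hazard ratio of 2 with equal groups at two-sided 5% significance needs roughly 65 events for 80% power or 90 for 90%, meaning about 220 to 300 women if 30% have an event.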